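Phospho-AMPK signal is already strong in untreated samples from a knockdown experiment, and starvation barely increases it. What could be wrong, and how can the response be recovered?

Most likely your untreated samples are already stressed, leaving starvation little room to add anything. AMPK responds within minutes to hypoxia or nutrient loss, so harvesting alone can do it. For cells, use cultures at about 70% confluence, give fresh medium two hours beforehand, and lyse directly on the plate without trypsinizing or pelleting. For flies, use uncrowded vials with fresh food, allow a day or two after CO2, and snap freeze straight from the food. Freeze dissected tissue immediately, and include phosphatase inhibitors at lysis.

The next possibility is the knockdown procedure or the knockdown itself. Compare unmanipulated, non-targeting control and knockdown samples, each fed and starved, all harvested quickly. If both RNAi groups are high, reduce the transfection reagent or viral dose and allow recovery from selection, or check the driver and background in flies. In fly neurons, driving even a non-targeting hairpin may raise head phospho-AMPK, so use the same driver with a GFP or luciferase hairpin as your baseline. If only the knockdown is high and the controls respond, you may have a real phenotype. Confirm it with an independent sequence and a rescue, and try a milder or shorter knockdown to recover the response.

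A saturated blot can also flatten the difference, and it is the quickest thing to exclude because you can use existing lysates. Load 5, 10 and 20 micrograms, take short exposures, and normalize to total AMPK. The signal should roughly double with each step.

Finally, the starvation may be too mild or mistimed. For cells, try glucose-free medium with dialyzed serum for 15 minutes, one hour and four hours, since serum withdrawal alone is unreliable. For flies, try 6, 12 and 24 hours on 1% agar.

If there is still no response, include a strong positive control, such as 1 micromolar oligomycin for 30 minutes in cells. A clear rise means the starvation needs adjusting, while no rise suggests a ceiling or a detection problem. Blot for phospho-ACC alongside, as it often reveals changes in AMPK activity that Thr172 barely shows.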